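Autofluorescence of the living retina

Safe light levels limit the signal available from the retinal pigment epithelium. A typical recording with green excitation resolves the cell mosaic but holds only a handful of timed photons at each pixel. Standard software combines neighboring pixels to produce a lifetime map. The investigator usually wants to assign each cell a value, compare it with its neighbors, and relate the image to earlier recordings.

Sum each cell's interior histograms and fit two exponentials by maximum likelihood, requiring 300 photons. Expect longer mean lifetimes than pixel kernels give, possibly because pooling reveals the sparsely sampled slow tail. Never mix the methods across groups. Findings vary among laboratories, and the offset can depend on counts and estimator, so measure it on identical recordings.

Fitted components remain poorly repeatable. Compare single cells by their phasor coordinates, the averages of cos(ωt) and sin(ωt) over photon arrival times t, where ω is 2π times the laser repetition rate.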